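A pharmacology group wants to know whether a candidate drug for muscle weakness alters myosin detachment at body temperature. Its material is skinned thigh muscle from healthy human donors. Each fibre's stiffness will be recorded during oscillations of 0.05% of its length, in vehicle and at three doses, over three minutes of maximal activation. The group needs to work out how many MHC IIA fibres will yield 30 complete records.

A record counts when it fits well and tension falls by no more than 10%. If a fraction f fails, N fibres yield N(1 − f) records, so N = 30/(1 − f).

Fast fibres' reputation suggests a large f at 37°C, but damage probably depends strongly on attachment and movement. Combine these tiny oscillations with glutaraldehyde-fixed ends and a first activation at 15°C, and f should be near 0.05. Hence test 32 IIA fibres, or 35 allowing 12%. That expectation comes from one laboratory and does not cover this drug, so check tension loss at each dose.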